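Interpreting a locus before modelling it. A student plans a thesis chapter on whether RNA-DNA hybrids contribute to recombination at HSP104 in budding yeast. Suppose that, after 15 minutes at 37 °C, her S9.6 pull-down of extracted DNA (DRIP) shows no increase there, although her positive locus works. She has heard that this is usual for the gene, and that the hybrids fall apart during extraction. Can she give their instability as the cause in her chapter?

She can offer it only as a candidate. DRIP shows no induction at heat-shocked HSP104, whereas crosslinked immunoprecipitation of tagged RNase H1 (R-ChIP) shows a rise. Hybrids are likely present, but short or rare ones would explain the blank as well as fragile ones would. R-ChIP itself reports where the enzyme sits. Before linking hybrids to recombination, she should run it on shifted and unshifted cells, requiring a rise beyond those with empty vector and a tagged hybrid-binding-deficient enzyme. Her chapter should list instability alongside length and abundance, without choosing among them.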